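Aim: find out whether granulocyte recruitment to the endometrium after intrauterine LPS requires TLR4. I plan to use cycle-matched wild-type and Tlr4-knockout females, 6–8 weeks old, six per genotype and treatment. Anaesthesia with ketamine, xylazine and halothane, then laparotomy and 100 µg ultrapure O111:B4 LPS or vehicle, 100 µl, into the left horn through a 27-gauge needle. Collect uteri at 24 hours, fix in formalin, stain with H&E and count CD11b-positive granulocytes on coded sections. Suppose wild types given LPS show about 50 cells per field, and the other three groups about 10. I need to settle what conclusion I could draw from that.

I'll consider the handling first. The needle wounds the horn, 100 µl will distend it and probably leak, and anaesthetics can dampen inflammation. All four groups share these, though, and both vehicle groups sit at about 10 cells, so they cannot explain a rise confined to wild types given LPS. That baseline may simply include some surgical inflammation.

Could 100 µg of LPS carry enough contaminant to stimulate another receptor? It is a large dose, but the preparation is ultrapure, and a contaminant acting independently of TLR4 should recruit cells in the knockouts too.

Then I consider the staining. CD11b needs its own immunostain alongside H&E, and it also marks monocytes and macrophages. Provided I count positive cells with lobed or ring-shaped nuclei, misclassification is unlikely to create a fivefold difference.

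I would conclude that the roughly fivefold granulocyte accumulation in the endometrium 24 hours after intrauterine LPS requires TLR4, with no detectable response in its absence. Because the knockout affects the whole animal, this leaves open whether the necessary receptor is on epithelium, stroma, endothelium or leukocytes.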